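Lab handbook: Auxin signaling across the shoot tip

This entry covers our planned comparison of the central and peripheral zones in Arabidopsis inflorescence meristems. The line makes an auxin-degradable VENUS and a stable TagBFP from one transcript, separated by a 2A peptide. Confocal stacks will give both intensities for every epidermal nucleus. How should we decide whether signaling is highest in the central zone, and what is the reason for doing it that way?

Map a nondegradable control first. A degron-free pRPS5a-driven VENUS-2A-TagBFP reporter has a lower yellow/blue ratio at the meristem center, which could pass for auxin signaling. Nobody knows why this happens, or whether sensors share the dip.

1. Build a degron-free line with the sensor's promoter, fluorophores, linker and two nuclear localization signals, so that it shows the baseline.
2. Check expression in the generation you will image. Don't rely solely on an auxin-insensitive degron, because silencing has been reported for one hormone-insensitive control.
3. Image and process both lines alike, calculate ratios per epidermal nucleus, and align meristem centers so that positions correspond.
4. Divide each image's ratios by their mean and compare the maps side by side. This matches scales but leaves any dip intact.
5. Confirm that auxin lowers only the sensor's ratio, to show that the response needs the degron.

Where the control is flat, read the sensor directly. Where it dips, call signaling high only with independent support, such as an auxin-responsive transcriptional reporter.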